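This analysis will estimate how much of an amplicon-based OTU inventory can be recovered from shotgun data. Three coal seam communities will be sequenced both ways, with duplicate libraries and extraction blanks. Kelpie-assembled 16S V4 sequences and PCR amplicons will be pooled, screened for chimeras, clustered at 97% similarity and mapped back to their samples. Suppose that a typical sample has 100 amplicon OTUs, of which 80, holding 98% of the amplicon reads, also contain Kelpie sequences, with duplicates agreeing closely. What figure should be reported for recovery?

Recovery should be reported as 80% of amplicon OTUs at 97% similarity, with those OTUs accounting for 98% of amplicon reads. The first number answers the question about the inventory, and the second shows how much of the amplicon signal the recovered part represents.

The denominator is the 100 amplicon OTUs in a typical sample, and an OTU counts as recovered when it also contains a Kelpie sequence from that sample. The 20 missed OTUs together hold 2% of the reads, averaging 0.1% each, against about 1.2% for each recovered OTU. This is the expected pattern, because rare organisms supply few shotgun reads spanning V4, often too few to assemble. Close agreement between duplicates indicates that the figure is repeatable at this sequencing depth.

Clustering could place a slightly incorrect assembly in the same OTU as a real amplicon, since 3% of a roughly 250-base V4 region allows about seven differences. That would matter for a claim about exact sequence accuracy or strain resolution. Here the inventory is itself defined at 97%, and an assembly with a few wrong bases still detects the right OTU. To inflate recovery appreciably, errors would have to move many sequences into other real OTUs that the shotgun data had otherwise missed. Scattered errors are very unlikely to do that, and chimeras are screened out. Badly wrong assemblies would tend to form Kelpie-only OTUs, which do not enter this fraction. No downward adjustment is needed.

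The report will give both percentages for each of the three communities, alongside the duplicate values and shotgun depth. The summary will read: "In a typical sample, shotgun assembly recovered 80 of 100 amplicon OTUs at 97% similarity, representing 98% of amplicon reads."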